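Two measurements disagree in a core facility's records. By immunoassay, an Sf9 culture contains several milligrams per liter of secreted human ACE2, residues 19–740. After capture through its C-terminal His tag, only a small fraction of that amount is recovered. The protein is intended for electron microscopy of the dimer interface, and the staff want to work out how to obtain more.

The immunoassay counts ACE2 molecules, while nickel retains only tagged ones. Recoverable yield is therefore at most S × f, where S is the amount secreted and f is the share retaining a tag.

Being a zinc carboxypeptidase, ACE2 can erode its own tail during culture, lowering f. Boosting S leaves that loss untouched. EDTA rescues f but depresses overall yield to no more than about 1 mg/L.

Imaging the interface requires no catalysis, so close the pocket genetically: substitute tryptophan for threonine 371, omit EDTA and expect near 10 mg/L.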